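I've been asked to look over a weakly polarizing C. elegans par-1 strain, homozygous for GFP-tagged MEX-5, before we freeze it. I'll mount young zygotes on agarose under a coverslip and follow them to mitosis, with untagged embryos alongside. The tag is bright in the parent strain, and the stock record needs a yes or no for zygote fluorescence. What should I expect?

Autofluorescence is the obvious worry, but the untagged embryos will show me how much glow to discount.

I do pause at putting stress on a fragile system just as it sets up a pattern. That can make the pattern unreliable even when a sturdy control is fine, perhaps for want of a backup. Weak par-1 zygotes flattened before pronuclear migration can give variable asymmetry, and some of mine will be that young.

To mislead me, though, this would need my answer to depend on where the protein sits. The record asks only whether it's there. The mother loads MEX-5 before I ever mount the egg, and it will fluoresce whether its gradient is steep or flat.

I expect a yes. I'll mount young zygotes as usual, compare them with the untagged ones at the same exposure, and fill in the record.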